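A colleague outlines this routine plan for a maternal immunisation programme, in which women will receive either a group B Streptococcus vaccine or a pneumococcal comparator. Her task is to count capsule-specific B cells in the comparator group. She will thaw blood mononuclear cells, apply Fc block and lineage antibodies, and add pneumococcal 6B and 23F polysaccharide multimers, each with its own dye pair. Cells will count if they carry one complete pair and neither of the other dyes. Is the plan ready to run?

Yes, it is. The concern worth recalling in this programme belongs to the group B Streptococcus probes. Those sialylated multimers stain a sizeable population of human B cells with more than one serotype, even after lineage gating and dual labelling. Siglec-9 accounts for part of that binding, so assays using them include an anti-Siglec-9 step.

Her tubes will contain only pneumococcal multimers. On human blood mononuclear cells, these work without a Siglec block, staining mostly single-serotype B cells and giving specific counts under the gate she describes. Sialic acid is a likely, though unproven, reason for the contrast, and her assay is sound whichever reason is correct. What the other group receives has no bearing on how her probes behave.

Her gate is also the right one, because it demands both colours of one serotype and rejects cells showing either colour of the other. She should note any occasional cells binding both serotypes separately, express the 6B and 23F counts as fractions of B cells, and run the protocol as written.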